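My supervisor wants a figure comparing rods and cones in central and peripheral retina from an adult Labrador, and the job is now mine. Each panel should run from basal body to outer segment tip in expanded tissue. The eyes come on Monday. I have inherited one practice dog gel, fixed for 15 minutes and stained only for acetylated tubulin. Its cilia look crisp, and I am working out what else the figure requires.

Those crisp cilia tell me little about the membrane stacks above them, which fare badly in briefly fixed dog tissue. Monday's eyecups, minus cornea, lens and vitreous, will therefore spend 3 hours in 4% paraformaldehyde and a further 24 in 2%. I expect better outer segments with comparable cilium dimensions.

On Tuesday I can take 5 mm punches from both regions, detach the neural retina, and leave it overnight in 2% acrylamide plus 1.4% formaldehyde at 37°C. Wednesday covers monomer without initiators for 90 minutes, gelling with them for 45 minutes on ice and 60 at 37°C, and an unshortened 90-minute SDS denaturation at 95°C. Expansion and labeling follow.

This time I will add rhodopsin and cone arrestin, looking for breaks or bulges absent from unexpanded sections. To see whether the tissue itself expanded, I will divide the connecting cilium's acetylated tubulin width by 201 nm, hoping for about 3.8. That denominator comes from mice, so my legend must say that I assumed the width is conserved.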